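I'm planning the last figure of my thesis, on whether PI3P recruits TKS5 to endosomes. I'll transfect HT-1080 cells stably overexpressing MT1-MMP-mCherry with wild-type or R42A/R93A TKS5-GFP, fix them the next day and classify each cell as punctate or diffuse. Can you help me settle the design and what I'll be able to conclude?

The customary reading is that a diffuse double mutant proves lipid-driven targeting, but these substitutions also break association with MT1-MMP, which recruitment requires.

Your most useful change is to include each substitution separately. Expect R42A to lose lipid-strip binding, stay associated with MT1-MMP and show only slightly weaker recruitment. Expect R93A to hold on to most strip binding while losing both the protease and the endosomes. Run strips with the purified domains, and co-immunoprecipitations with full-length proteins and isolated domains.

Your two categories could miss the small R42A effect, so quantify fluorescence in endosome masks among cells matched for GFP and mCherry.

Then test each input independently. Give cells expressing wild type 6 µM SAR405 or vehicle for 15 minutes. Endosomal signal will fall, while the PI(3,4)P2-dependent pool at invadopodia remains. Test tailless MT1-MMP in a knockout background, because the endogenous protein masks the requirement.

When these results line up, write that both PI3P and MT1-MMP association contribute to recruitment in cells overexpressing the protease.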